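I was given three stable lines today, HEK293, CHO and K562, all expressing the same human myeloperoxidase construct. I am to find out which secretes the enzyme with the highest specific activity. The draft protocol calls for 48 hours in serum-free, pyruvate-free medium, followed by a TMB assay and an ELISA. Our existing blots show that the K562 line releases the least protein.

What happens to the enzyme during those 48 hours? It sits in hydrogen peroxide from the cells and from light striking the medium, with two scavengers left out. Inactivated MPO still registers as antigen, so I could end up ranking peroxide exposure. K562, my lowest expressor, probably stands to lose most.

The loss is irreversible, so protection has to start in the flask. I'll use complete medium with catalase, shield it from light and replace it at 24 hours, pooling harvests identically. Since 0.5 µM is only a starting guess, I'll titrate to a shared dose where all three ratios plateau. I also need unprotected cultures and catalase-treated parental cells.

Each harvest gets 50 nM catalase and 1 mM PMSF before spinning and freezing at −80°C.

Then I must remove the catalase, or it will starve the TMB reaction. I'll immunocapture MPO, wash and develop, keeping separate wells for the ELISA. With one purified standard for both, I'll report 100 × active/total and check that protected samples approach 100%. Any difference that catalase erases was peroxide damage.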